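How short can a piece of DNA be and still count? Mobile elements called SVAs sometimes take adjacent DNA along when they copy themselves. Analysts often require this cargo to exceed a minimum length and match one place in the genome. Real cargo can be tiny or occur in several copies, so the tally comes out low.

The survivors all look reassuringly typical, because the rule has removed everything that might challenge it.

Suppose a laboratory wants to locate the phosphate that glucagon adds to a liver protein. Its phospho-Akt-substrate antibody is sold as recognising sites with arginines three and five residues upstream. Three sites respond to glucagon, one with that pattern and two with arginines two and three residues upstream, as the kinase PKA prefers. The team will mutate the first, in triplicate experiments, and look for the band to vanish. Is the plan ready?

Here too, a description of the typical case has become a condition of entry, so exceptions will go uncounted. The advertised pattern is the length cutoff, and the two PKA-type sites are the short cargo. The team will expect too much signal loss, and may reject a real site when the band stays.

There is one difference. An analyst can recover rejects by changing the software, whereas an antibody's tolerance has to be tested at the bench. Akt-substrate antibodies are known to accept some sites lacking the more distant arginine, so expect one mutation to leave a band. Compare normal protein with single, double and triple mutants, with and without glucagon, correcting for protein recovered. Keep combining substitutions until the hormone-induced signal falls to background.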